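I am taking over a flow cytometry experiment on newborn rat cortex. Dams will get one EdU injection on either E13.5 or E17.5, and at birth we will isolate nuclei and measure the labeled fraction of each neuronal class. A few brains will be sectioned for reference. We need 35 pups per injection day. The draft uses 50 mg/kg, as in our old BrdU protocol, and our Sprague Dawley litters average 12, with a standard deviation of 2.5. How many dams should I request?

The dose needs changing before I count dams. EdU is more toxic than BrdU and can harm cells over subsequent divisions, so one injection above about 25 mg/kg may reduce live births. Using a cytometer changes nothing about that exposure, and I cannot assume the later injection is protected. At 50 mg/kg, our average of 12 may be optimistic.

First, I will start at 25 mg/kg, counting the sperm-positive day as E0.5. Doses of 10 to 25 mg/kg label neurons clearly in sections with little effect on litters, though I must check signal separation on our cytometer.

Second, I will address dim signal through detection. For permeabilized 50 µm floating reference sections, I will freshly mix PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order, and apply it for 30 minutes, after any in situ hybridization. Isolated nuclei will need their own optimization.

Third, I will estimate treated litter size as m = 12 × r, with the retained fraction r near one at this dose. Any higher dose would need a pilot to measure r, scoring lost litters as zero.

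Fourth, roughly 95% assurance requires n × m − 1.645 × 2.5 × √n ≥ 35. Three dams give about 29 and four give about 40, so I need four independent litters per day, or eight overall. Hypothetically, losing half the pups would double that order.

Finally, because the threshold and the size of any loss are uncertain, I will stagger deliveries and compare the first births with our records. Sections should show deep layers labeled after E13.5 and upper layers after E17.5. If litters are small and signal is strong, I will move toward 10 mg/kg. Full litters will not prove the neurons unharmed, and this plan does not cover repeated injections or older pups.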